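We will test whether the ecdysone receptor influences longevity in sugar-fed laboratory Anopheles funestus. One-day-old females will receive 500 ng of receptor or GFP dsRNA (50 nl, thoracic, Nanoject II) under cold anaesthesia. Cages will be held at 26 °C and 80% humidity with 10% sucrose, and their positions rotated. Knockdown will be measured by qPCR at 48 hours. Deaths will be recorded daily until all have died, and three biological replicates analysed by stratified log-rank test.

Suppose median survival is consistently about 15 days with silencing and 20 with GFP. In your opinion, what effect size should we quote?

If the estimate proved misleading despite good knockdown and consistent replicates, the first step to revisit would be the injection. Chilling, thoracic wounding and a concentrated RNA load can all shorten life. The GFP group receives all three, however, so they cannot by themselves explain the gap. They could lower both medians, which means that 20 days should not be presented as the lifespan of untreated females.

What the GFP control cannot reveal is an interaction in which receptor silencing makes the wound more dangerous, since ecdysone signalling contributes to immunity. To move the median by five days, this would have to kill a substantial extra fraction of females, most plausibly in the first few days after injection. That is unlikely to dominate after a clean 50 nl injection, and the daily records would expose it as an early drop followed by similar death rates among survivors.

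The effect to quote is a reduction in median survival of about five days, or 25%, relative to GFP-injected controls (15 versus 20 days, a ratio of 0.75), in sugar-fed females under these conditions. It should carry a confidence interval from the individual survival data, accounting for replicate, and state whether days are counted from injection or emergence. The stratified log-rank test supplies the P value. Any hazard ratio should come from a replicate-stratified Cox model, because converting the medians to 1.33 assumes a constant death rate, which ageing mosquitoes are unlikely to have.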